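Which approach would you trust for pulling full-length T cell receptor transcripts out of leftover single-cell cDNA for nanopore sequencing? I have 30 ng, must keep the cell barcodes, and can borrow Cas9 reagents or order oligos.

I'd trust hybridization capture with biotinylated oligos against the TRAC and TRBC constant regions. It keeps molecules intact, whereas a Cas9 cut there separates the V(D)J sequence from the cell barcode in a 3′ library.

Reamplify 10 ng with your kit's cDNA primers for about 8 cycles, aiming for 500 ng. Capture overnight with tiled 120-base probes, Cot-1 DNA and adapter blockers, then amplify for 12 to 14 cycles and make a ligation library. Use long extensions and minimal cycling, since chimeras misassign barcodes. Check enrichment by qPCR, capture again if T cells were scarce, and match reads to your Illumina barcode list.

If your library is 5′ barcoded and complete V(D)J is enough, nested PCR between the barcode-side handle and constant region is cheaper and quicker.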